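A measure that responds to something besides its target will single out whichever group has most of that something. I met this twice in today's reading.

In older adults, low spinal fluid protein can accompany freer water diffusion in brain scans, suggesting a link to tissue damage. But enlarged fluid cavities possibly produce both, by diluting the protein and contaminating the image. The advice is to refit with cavity volume, accepting that real degeneration may be removed too.

In vision experiments, people may sort flashed, masked symbols better by one rule than another. If the least visible symbols share an answer under that rule, seeing nothing probably becomes a clue. A separate detection test should reveal how unequal the visibility is.

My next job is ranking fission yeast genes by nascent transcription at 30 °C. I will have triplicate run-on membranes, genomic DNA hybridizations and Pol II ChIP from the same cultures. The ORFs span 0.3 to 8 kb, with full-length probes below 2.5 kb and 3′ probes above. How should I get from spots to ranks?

Length could be my cavity volume or visibility, and run-on signal the measure it leaks into. On budding yeast arrays, DNA-normalized run-on falls with length more steeply than ChIP does, promoting short genes. In fission yeast I can only suspect this.

Regressing length out entirely could erase biology, as in the brain scans. But like the vision researchers, I have a second measurement: ChIP involves no run-on labeling, so I'll assume its trend is real.

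After dividing by genomic DNA, I'll turn both assays' log2 values into z-scores and fit lowess curves against length on each side of 2.5 kb. If the assays agree, I can rank directly. Otherwise, closing the step between designs won't suffice, and I'll subtract the run-on-minus-ChIP curve from the run-on scores before ranking.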